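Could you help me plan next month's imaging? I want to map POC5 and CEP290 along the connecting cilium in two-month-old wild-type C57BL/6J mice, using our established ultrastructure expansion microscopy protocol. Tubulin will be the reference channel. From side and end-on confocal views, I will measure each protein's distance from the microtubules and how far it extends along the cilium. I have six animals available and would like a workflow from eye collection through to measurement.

Your usual protocol suits this job, including its 15-minute fixation. Brief fixation causes trouble when it is carried over to adult dog retina to study outer segments, which come out severely damaged and unevenly swollen after expansion. That work calls for 3 hours in 4% paraformaldehyde (PFA) and 24 hours in 2% PFA before punching and peeling. You are mapping the mouse connecting cilium, where 15 minutes already works.

I would proceed as follows.

1. Collect the eyes promptly and fix them for 15 minutes in 4% PFA at your protocol's usual temperature. Stagger the animals so that every eye gets the same time.

2. Transfer them to buffer and dissect out the retinas as you normally do, keeping track of the animal and retinal region.

3. Carry out your standard formaldehyde and acrylamide incubation, infiltrate the tissue with monomer solution, and polymerize the gel.

4. Denature at 95°C for your established time, then expand in several changes of water.

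5. Stain separate gel pieces for tubulin with POC5 and for tubulin with CEP290. Include a piece without primary antibodies to judge background, then wash and expand fully again.

6. Measure the expansion factor for each gel, expecting about fourfold. Divide every distance from that gel by its own factor.

7. Use side views for the extent of labeling along the cilium and end-on views for radial position. Exclude oblique views by a rule set beforehand, and correct any chromatic offset between channels.

8. Summarize the measurements within each mouse before combining animals, so that cilia from one eye are not counted as independent replicates.

Nothing in these measurements calls for an extra day in fixative or a comparison of schedules. Book the microscope and run all six mice with the 15-minute fixation.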